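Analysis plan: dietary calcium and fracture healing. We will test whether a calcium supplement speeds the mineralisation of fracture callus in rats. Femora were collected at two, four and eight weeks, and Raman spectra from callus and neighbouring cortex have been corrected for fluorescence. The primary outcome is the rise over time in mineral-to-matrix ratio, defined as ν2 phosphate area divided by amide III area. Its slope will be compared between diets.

We will obtain the ν2 area by fitting 375–500 cm⁻¹ with five non-negative Gaussians and summing only the four belonging to phosphate. The fifth, confined to 388–397 cm⁻¹, represents an organic shoulder spanning roughly 380–410 cm⁻¹. Plain integration would count this as mineral, exaggerating the ratio proportionally most in young callus. A baseline anchored on it would remove real phosphate.

Remaining background will be subtracted with a line from 370–378 to 495–505 cm⁻¹. The mean spectrum will be fitted first, with phosphate centres starting at 420, 430, 450 and 460 cm⁻¹ and widths limited to keep them out of the shoulder. Individual fits will hold centres and widths near that solution. Each area is 1.0645 × height × full width at half maximum.

Before comparing slopes, we will require featureless residuals at 380–410 cm⁻¹, sums insensitive to starting values, and an organic area that follows amide III. Because the approach has not been calibrated against independent mineral content, ratios will be reported as relative measures.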